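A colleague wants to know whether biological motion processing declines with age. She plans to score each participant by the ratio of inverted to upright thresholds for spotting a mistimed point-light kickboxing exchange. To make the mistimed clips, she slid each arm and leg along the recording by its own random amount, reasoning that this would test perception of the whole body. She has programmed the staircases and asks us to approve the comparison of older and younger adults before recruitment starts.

The clips need changing first. Sliding intact limbs gives about equal thresholds in both orientations, probably because the mistimed fighters still look human. Both age groups could score near one, and she might conclude that processing is preserved when her task had almost no inversion cost to lose. Recruiting more people would not help.

She should put the joints of each limb out of step. All figures should be headless, with three randomly selected limbs of three joints each. For a clip of length S, around 1.5 seconds, she should sample three offsets from −kS/2 to +kS/2, with the staircase controlling k. Each limb receives that same trio, one offset per joint, in a new random order. Inverted trials should flip both alternatives.

Before comparing ages, she should pilot this in young adults alongside a control that gives each whole limb one of the trio. The ratio of 75 percent correct thresholds should be around two for the new clips and around one for the control. Those expectations rest on few observers watching fights in limited-lifetime dots. Once her own display produces a cost, she can ask whether age reduces it.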